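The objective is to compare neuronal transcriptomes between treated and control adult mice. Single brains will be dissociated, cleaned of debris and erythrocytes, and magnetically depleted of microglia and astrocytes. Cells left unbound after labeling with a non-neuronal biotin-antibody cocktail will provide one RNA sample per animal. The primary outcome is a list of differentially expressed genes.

A pilot will fix the isolation protocol before any study animal is used. Unbound cells can be at least 90% neurons, but they can also include many endothelial cells or oligodendrocytes, whose varying abundance would look like gene regulation.

We will assay Pecam1, Cldn5 and Olig2 relative to Map2 and Tubb3 by RT-qPCR, along with Aif1, Gfap and the pericyte markers Kcnj8 and Rgs5. Persistent endothelium will prompt the addition of 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads, followed by 12 minutes at 2–8°C and one LS column pass. Persistent oligodendrocytes will prompt an attempt at anti-O4 depletion before cocktail labeling.

These remedies may not transfer between laboratories, where outcomes have been inconsistent. We will therefore split a suspension and retain the CD31 beads only if they raise Ct(Cldn5) − Ct(Map2) with acceptable neuronal recovery.

Yield will also be measured, since it can differ more than tenfold between protocols. If any fraction provides under about 100 ng of RNA, all compared fractions will receive the same low-input preparation.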